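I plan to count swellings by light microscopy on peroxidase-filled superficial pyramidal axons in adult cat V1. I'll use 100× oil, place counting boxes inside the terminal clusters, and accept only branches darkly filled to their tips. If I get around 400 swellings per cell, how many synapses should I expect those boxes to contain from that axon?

Best answer: Most people would worry about incomplete filling, but your requirement for dark label out to the tips covers that.

You are also recognising synapses by profile, which overcounts if something else in the sampled region has that profile. Pollen viability gets inflated that way when stained blobs pass for living grains. On your axons, the mimics are swellings with mitochondria and no vesicles. They are common on the straight segments linking clusters, where counts need multiplying by about 0.55.

Your boxes, though, lie inside clusters, and in this very preparation almost every cluster bouton forms a synapse. Use the ordinary conversion of one per swelling, and expect about 400 synapses.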